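Dear colleague,

Three days after cells receive a gene editor packaged in polyethylenimine, the edited fraction may already be at its best. It can then slide, even when the edit is harmless, probably because the cells that swallowed the most editor also swallowed the most toxic packaging.

Bacterial cloners meet something comparable. A plasmid carrying a complete defence against phages may return from an ordinary host with a different defect in each colony, possibly because functioning copies are harmful. In both, successful recipients seem to lose the race to reproduce.

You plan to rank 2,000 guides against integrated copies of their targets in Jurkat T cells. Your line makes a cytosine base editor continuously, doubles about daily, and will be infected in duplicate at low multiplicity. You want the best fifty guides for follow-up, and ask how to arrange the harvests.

Your cells also must multiply while bearing the machinery under test, so those in which it works least may prosper. They would resemble the lightly transfected cells or defective clones, and would make good guides look mediocre. Because your burden would continue, and you need this host, timing is the practical control.

In K562, editing can wane and replicates separate from about three weeks despite abundant coverage, perhaps through toxicity. For Jurkat, I only suspect it. Use roughly 800 cells per construct, plan around days 10, 14 and 17, and test that choice against days 3, 6, 21 and 27. Pool each replicate's reads across the high, consistent stretch, stopping where editing or agreement falls.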